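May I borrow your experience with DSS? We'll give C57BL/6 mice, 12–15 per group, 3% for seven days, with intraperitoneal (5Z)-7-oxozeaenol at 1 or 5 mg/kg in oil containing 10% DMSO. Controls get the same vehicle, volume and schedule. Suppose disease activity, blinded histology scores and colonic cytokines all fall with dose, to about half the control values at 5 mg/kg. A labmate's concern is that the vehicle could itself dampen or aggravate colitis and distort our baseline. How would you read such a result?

I can see why your labmate asks, since DMSO can be anti-inflammatory and intraperitoneal oil can recruit macrophages. Either could shift colitis severity somewhat. But every group gets the same vehicle, volume and schedule, so that shift is shared. To create this pattern by itself, the vehicle effect would have to vary with inhibitor dose, although the amount of vehicle stays constant.

Could the drug merely be cancelling inflammation caused by the vehicle? For that to explain a halving, the vehicle would have to roughly double disease severity, including mucosal injury. Seven days of 3% DSS already produces substantial colitis in C57BL/6 mice, so I find that unlikely. If the vehicle instead dampens disease, the inhibitor is still adding protection on top. A DSS-only group would measure the vehicle's contribution, but the treatment comparison doesn't depend on having one.

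I'd read the result as real, dose-dependent protection against acute DSS colitis, with clinical, histological and cytokine measures agreeing on roughly half the vehicle values at 5 mg/kg. That is consistent with the compound's inhibition of TAK1, though it doesn't by itself identify the target. Your matched vehicle group is the right baseline.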